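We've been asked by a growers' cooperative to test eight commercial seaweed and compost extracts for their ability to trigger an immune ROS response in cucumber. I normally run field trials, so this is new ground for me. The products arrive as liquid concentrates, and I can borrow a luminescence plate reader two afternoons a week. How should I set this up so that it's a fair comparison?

I'd use a luminol leaf disc assay, comparing products at label rate and at tenfold lower and higher concentrations. Treat each plate as a field block, with every product randomised within it, and repeat over three afternoons using at least six plants.

Float 4 mm discs from same-age leaves on water overnight in white 96-well plates. Replace the water with product in 100 µM luminol and 20 µg/ml horseradish peroxidase, then immediately read every two minutes for an hour. Include water and 1 µM flg22 controls, match pH, and compare total light.

These extracts can quench the signal, so also test each with a peroxide spike and no disc. If one interferes, dilute it or compare treated leaves by DAB staining. Tell the growers that ROS alone doesn't demonstrate disease protection.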